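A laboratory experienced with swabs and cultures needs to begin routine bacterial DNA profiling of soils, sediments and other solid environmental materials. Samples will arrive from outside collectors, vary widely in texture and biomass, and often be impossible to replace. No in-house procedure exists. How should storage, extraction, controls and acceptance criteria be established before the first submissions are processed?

Adopt one bead-beating soil kit, such as DNeasy PowerSoil Pro, and validate it on expendable material before accepting anything irreplaceable. Test sand, clay, organic soil and a low-biomass sediment in triplicate on three days, starting with 250 mg and fixed beating settings. Spike each with gram-positive and gram-negative cells to measure recovery.

Give collectors sterile containers, field blanks and a form recording location, time and temperature. Request about 10 g, shipped frozen or on ice within 24 hours, with a validated preservative as the fallback. On receipt, homogenize, divide into at least three aliquots and store at -80 °C, keeping a reserve in a separate freezer. Determine moisture on another portion.

Include an extraction blank, a whole-cell mock community, a homogenized reference soil and a PCR blank in every batch, and sequence them all. Handle low-biomass samples first, away from cultures and PCR products.

Set acceptance limits from the pilot. Reasonable starting points are 16S copies at least tenfold above blanks, less than one cycle of delay in an inhibition spike, recovery of all expected mock members, and 10,000 to 20,000 filtered reads per sample.

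Write down the rescue steps too: dilute or clean up inhibited extracts, use phosphate buffer for DNA-binding clays, and extract more material when biomass is low but recovery is good. Where recovery is poor, especially in sediment, try washing cells off and lysing them separately, since solids can lose more DNA than their attached cells contribute. This doesn't always help, so compare spike recovery, native yield and profiles for each matrix. Record any deviation, since extraction changes the profile, and never commit more than one aliquot to a first attempt.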